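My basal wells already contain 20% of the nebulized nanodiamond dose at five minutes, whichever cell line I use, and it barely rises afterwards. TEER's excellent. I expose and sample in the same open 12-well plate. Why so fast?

Most likely the aerosol is landing directly in the basal medium through the gaps around the inserts. That would give an immediate, flat signal regardless of cell line, with TEER intact. Transport across a tight epithelium is far too slow to deliver 20% in five minutes.

To confirm it, nebulize onto a plate containing an insert with its membrane sealed and a well with medium only, then sample immediately. Signal beneath the sealed insert shows that it bypassed the cells.

For the next run:

1. Expose the inserts in one plate, covering the gaps with a mask or using a holder that encloses the basal compartment.
2. Once the cloud has settled, wipe the outer walls without touching the membrane and move the inserts to a clean plate with fresh, warm medium.
3. Take a time-zero sample there, and calculate transport against the dose deposited on the insert, rather than the amount nebulized.

If the early signal survives the transfer, run a vehicle-only exposure to check background, since medium fluorescence can mimic nanodiamonds in a plate reader. If you use an attached dye, also spin-filter a basal sample to check for free label.

Expect true passage to be much lower, perhaps a few percent or less over 24 hours. Subtracting the early signal from your existing data is unlikely to recover it reliably.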